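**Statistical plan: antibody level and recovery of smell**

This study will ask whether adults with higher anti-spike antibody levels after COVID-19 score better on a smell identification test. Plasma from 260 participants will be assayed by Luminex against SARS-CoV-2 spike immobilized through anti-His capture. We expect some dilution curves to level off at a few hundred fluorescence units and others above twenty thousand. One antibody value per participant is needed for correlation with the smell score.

The expected spread in plateau height, roughly a hundredfold, is the detail that matters for the antibody variable. EC50 would give a tall curve and a low curve the same value whenever their midpoints coincided. That is probably why, in this assay, it agrees poorly or not at all with an independent quantitative test. Using it could obscure a true association with smell.

The antibody variable will instead be log(spike-bead signal / empty-bead signal) at 1/100, a workable dilution at which signal ranks samples well even near the plateau. Antigen-free beads will share every well, and a positive plasma pool will be titrated on each plate to reveal drift. Any full sample titrations will be summarized by area under the curve, after empty-bead subtraction and over one fixed log-dilution range.

Because signal need not be proportional to antibody concentration, we will not estimate an effect per doubling of antibody. The primary analysis will be the Spearman correlation between the 1/100 log ratio and the smell score.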